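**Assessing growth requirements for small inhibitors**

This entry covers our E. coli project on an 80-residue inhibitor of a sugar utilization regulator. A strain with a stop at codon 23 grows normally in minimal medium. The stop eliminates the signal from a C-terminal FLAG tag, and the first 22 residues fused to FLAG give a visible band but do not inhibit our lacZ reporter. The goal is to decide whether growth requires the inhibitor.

Do not record this strain as a null until its untagged product has been tested. A peptide this short can apparently keep full activity yet lose it when given even a small tag.

1. **Inventory the possible products.** Include the 22-residue peptide and proteins from downstream in-frame starts, counting alternative bacterial start codons. The FLAG blot is blind to anything ending before the tag.
2. **Construct an allele that makes none of them.** Use a stop at codon 2, removal of all in-frame starts, or a deletion sparing overlapping genes. Check the design against your inventory, since blocking only the first start can leave a shorter protein.
3. **Measure four constructs together.** Use wild type, the exact codon 23 allele with nothing fused to its peptide, the null and empty vector. This is the essential step because it tests the molecule the mutant really makes. Match transcripts closely so that RNA effects are not mistaken for peptide effects.
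4. **Calculate retained activity.** Apply (null − mutant)/(null − wild type) to lacZ activity normalized for cell density. Values near zero support loss of inhibition. Values near or above one mean that the strain's normal growth may reflect a working inhibitor.
5. **Validate any fusion against the same fragment without a tag.** A band proves only accumulation. Another tag, or the same tag at the other end, may be equally disruptive.
6. **Measure growth of the null.** If it alone is defective, confirm that the untagged fragment rescues it. If it also grows normally, the inhibitor is dispensable in that medium.

Until then, record: "The codon 23 stop caused no detectable growth defect in minimal medium. Its peptide may be active, so the requirement is unresolved." This precaution rests on limited, indirect evidence, so let step 3 decide whether it matters for this gene.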